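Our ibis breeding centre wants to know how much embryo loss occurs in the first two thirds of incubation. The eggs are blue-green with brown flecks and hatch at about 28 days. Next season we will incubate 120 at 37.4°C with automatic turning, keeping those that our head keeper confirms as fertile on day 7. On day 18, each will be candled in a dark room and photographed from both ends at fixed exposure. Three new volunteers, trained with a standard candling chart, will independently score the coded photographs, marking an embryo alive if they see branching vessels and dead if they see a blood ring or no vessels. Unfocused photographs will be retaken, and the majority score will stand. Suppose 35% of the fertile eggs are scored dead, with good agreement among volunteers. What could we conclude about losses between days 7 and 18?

Your keeper's check on day 7 means that infertile eggs should not be swelling the count, and coding and retaking the photographs deal with expectation and blur. The harder part is the scoring rule. An egg is called alive only if vessels can be seen, but it can be called dead merely because they cannot. So what will a healthy ibis egg look like on day 18?

By then the embryo is nearly two thirds of the way to hatching, and it and its membranes block much of the light. Vessels lie against the shell, but they may show clearly only in a narrow band beside the air cell. Your shells add to the difficulty, since blue-green pigment absorbs some of the light needed to see them and brown flecks break up the pattern. Photographing both ends helps, but a fixed exposure cannot adapt to a darker egg, and a still image cannot show movement. A thriving embryo could give a sharply focused picture of a dark mass with no visible vessels, which your volunteers must score as dead.

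Their agreement does not settle this, because all three apply the same chart to the same photographs and would miss the same hidden vessels. Nor does success on day 7, when an experienced person was examining a much more translucent egg. Some recent deaths could retain vessels and be scored alive, but I would expect the larger error to run towards too many deaths. If true losses were 10%, missing the vessels in just 30 of the 108 living embryos in a set of 120 would give your 35%. You might then change incubation conditions that were working well.

I am confident that this error is possible, though I cannot tell you its size. I would read 35% as the share without visible signs of life, probably an overestimate of losses. Keep incubating the eggs scored dead, and check them on day 18 with an egg heartbeat monitor before you report any mortality figure.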